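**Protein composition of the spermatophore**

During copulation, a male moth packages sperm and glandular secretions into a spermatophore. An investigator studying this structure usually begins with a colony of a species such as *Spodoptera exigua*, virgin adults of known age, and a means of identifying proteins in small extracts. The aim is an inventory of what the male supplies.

The customary source is the freshly mated female, but a spermatophore dissected from her has been bathed in her secretions. Washing may not remove them, and excluding every protein found in virgin females also excludes those common to both sexes.

In *S. exigua*, dissection is avoidable because a male that has begun a spermatophore will finish it alone. Pair virgins in the dark period, allow five minutes of copulation, and gently part them. House the living male in a clean container until the spermatophore is complete, then lift it away with clean forceps. Establish the waiting time with a few practice pairs, using natural specimens as the standard for bulb, neck and filling. Discard any that are partial or damaged.

Snap-freeze promptly and extract with protease inhibitors, since cleavage still occurs, apparently through the male's own enzymes.

The protein evidence comes from immunoblots of a single protein, so verify the inventory against natural spermatophores and virgin tracts of each sex. In another species, first confirm that separated males continue production.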